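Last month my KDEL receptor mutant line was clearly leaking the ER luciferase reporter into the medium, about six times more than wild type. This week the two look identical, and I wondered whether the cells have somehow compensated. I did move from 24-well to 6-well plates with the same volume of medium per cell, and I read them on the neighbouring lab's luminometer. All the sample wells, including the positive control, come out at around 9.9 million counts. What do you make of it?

The luminometer is almost certainly saturated. When every sample and the positive control read about 9.9 million, you are seeing the instrument's ceiling, and a sixfold difference could easily be hidden above it. There is no reason yet to think the cells have compensated.

If you still have the medium, dilute it 1:10, 1:100 and 1:1,000 in fresh medium and read it with fresh substrate, alongside a medium-only blank. Use dilutions where a tenfold step gives a tenfold drop in counts, and compare both lines at the same dilution. You can also lower the gain or add an attenuation filter. Shortening the integration time may not help if the detector itself is overloaded. Reading the same samples on your original instrument would be a good cross-check.

The plate change is unlikely to matter, because the same volume per cell should give roughly the same reporter concentration. Counts, however, are arbitrary units and can differ enormously between instruments.

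For the next run, include a dilution series of the positive control, and measure the lysates too so that you can report the fraction secreted. Leave empty wells around very bright samples to limit crosstalk. Only if the lines still match within the linear range would I compare confluence and collection time with last month's, then thaw an early passage.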